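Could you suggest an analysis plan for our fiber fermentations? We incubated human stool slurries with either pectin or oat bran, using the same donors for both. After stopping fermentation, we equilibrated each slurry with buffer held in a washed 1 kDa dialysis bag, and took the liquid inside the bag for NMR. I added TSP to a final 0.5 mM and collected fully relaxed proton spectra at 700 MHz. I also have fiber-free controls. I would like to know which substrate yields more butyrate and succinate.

Integrate the peaks directly against TSP, because your samples are suited to standard quantification. I would advise differently for spun slurry or a Bligh–Dyer extract, where leftover macromolecules can add broad intensity at 1–5 ppm beneath perfectly sharp lines. That needs removing by ultrafiltration, or by subtracting local minima with filtered samples as a guide. Your analytes entered the bag across a 1 kDa membrane, which kept such material outside.

After normal phasing and baseline adjustment, measure the butyrate triplet near 0.90 ppm and the succinate singlet near 2.41 ppm, watching for overlapping neighbors as you always would. These represent three and four protons, respectively. Butyrate in the tube is thus 0.5 mM × 9/3 × its area ratio to TSP, and succinate is 0.5 mM × 9/4 × its ratio.

Next, scale back to the original slurry, including the dilution from both the bag buffer and the NMR additions. Subtract each donor's fiber-free control to obtain net production, and compare pectin with oat bran in an analysis paired by donor.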